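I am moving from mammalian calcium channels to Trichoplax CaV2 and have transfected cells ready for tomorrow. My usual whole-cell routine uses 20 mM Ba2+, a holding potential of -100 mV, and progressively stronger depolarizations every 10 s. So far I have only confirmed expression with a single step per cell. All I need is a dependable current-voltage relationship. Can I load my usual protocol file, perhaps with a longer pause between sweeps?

Edit the file so that every depolarization is immediately preceded by 50 ms at -200 mV. In Ba2+, this channel otherwise gives progressively less current as pulses are repeated, even when they are 60 s apart. A longer pause alone would leave your final steps too small and your curve probably displaced toward negative voltages.

Set up four segments: a short baseline at -100 mV, the prepulse, the test step, and the return to -100 mV. Make the test step 200 ms initially, checking that the current peaks within it, and span roughly -50 to +80 mV. Space sweeps by 30 s until you have shown that a faster rate gives constant responses.

Spend your first cells on repeated steps to +10 mV, with and without the prepulse. Amplitude plotted against pulse number should stop falling when it is included, while a Ca2+ control should be unaffected. Keep an eye on leak, as the seal may weaken.

These settings are empirical, and the mechanism remains unknown. If the current still fades, investigate other causes.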